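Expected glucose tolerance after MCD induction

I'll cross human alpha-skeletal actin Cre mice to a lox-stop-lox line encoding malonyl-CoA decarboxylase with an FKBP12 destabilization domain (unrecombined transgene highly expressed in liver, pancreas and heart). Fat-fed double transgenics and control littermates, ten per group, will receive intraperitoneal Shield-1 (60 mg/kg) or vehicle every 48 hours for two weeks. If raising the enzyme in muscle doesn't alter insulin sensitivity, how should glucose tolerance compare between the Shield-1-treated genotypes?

The most plausible route to a misleading result would be a difference in glucose tolerance that was credited to muscle but arose elsewhere. Shield-1 acts throughout the body, and the transgene is active in liver, pancreas and heart. Hepatic MCD could alter fat oxidation and glucose output, while beta-cell MCD could alter insulin secretion. Vehicle groups would miss this because the protein would be degraded in those animals.

However, strong expression of the unrecombined locus reflects promoter activity upstream of the stop cassette, and does not imply production of MCD. Enzyme would appear only after read-through or ectopic recombination. Stop cassettes are generally tight, and human alpha-skeletal actin Cre is well restricted to skeletal muscle, with at most minor cardiac activity. Shifting glucose tolerance would probably require substantial enzyme, above endogenous levels, in many hepatocytes or beta cells. Trace leakage would fall well short, and any read-through would be shared by Cre-negative littermates carrying the transgene. An immunoblot for the fusion in these organs after Shield-1 would readily confirm this.

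A second possibility is that Shield-1 or repeated injection alters glucose handling. Both treated genotypes receive the same exposure, so this should cancel, and the vehicle arms would reveal a drug effect. Conversely, failed stabilisation could produce an empty negative result, which makes it worthwhile to confirm the fusion protein in muscle at the same interval after dosing as the tolerance test.

With muscle insulin sensitivity unchanged and little reason to expect altered insulin secretion or hepatic output, glucose tolerance should be essentially the same in Shield-1-treated double transgenics and controls. Both should show the high, slowly falling curves typical of fat feeding, with similar fasting glucose and areas under the curve, and both should resemble their vehicle-treated counterparts.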